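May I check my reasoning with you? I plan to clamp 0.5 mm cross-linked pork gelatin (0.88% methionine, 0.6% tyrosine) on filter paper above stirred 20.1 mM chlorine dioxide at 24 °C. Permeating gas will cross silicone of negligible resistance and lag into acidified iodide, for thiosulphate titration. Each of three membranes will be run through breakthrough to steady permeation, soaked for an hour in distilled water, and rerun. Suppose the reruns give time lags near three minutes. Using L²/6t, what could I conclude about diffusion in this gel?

The time-lag formula assumes that the gas simply diffuses, without being consumed on the way. Chlorine dioxide reacts with methionine and tyrosine, so your first run will be delayed while a reaction front works through the gelatin. Could that also inflate the second lag? It would need a substantial stock of reactive groups to remain. But reaching steady permeation means the accessible, fast-reacting ones are spent, and soaking in water cannot restore them. The soak should just clear leftover chlorine dioxide, since an hour is about twenty lag times. The silicone adds no appreciable delay either.

So the reruns are the right ones to use. With L = 0.05 cm and t = 180 s, I get 0.0025/1,080, or about 2.3 × 10⁻⁶ cm²/s, taking 0.5 mm as the wet thickness. That is roughly a sixth of the value expected in water, which is reasonable for a dense protein network.

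You can conclude that this is the effective diffusion coefficient of chlorine dioxide in the reacted gel at 24 °C, with your three membranes giving its spread.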